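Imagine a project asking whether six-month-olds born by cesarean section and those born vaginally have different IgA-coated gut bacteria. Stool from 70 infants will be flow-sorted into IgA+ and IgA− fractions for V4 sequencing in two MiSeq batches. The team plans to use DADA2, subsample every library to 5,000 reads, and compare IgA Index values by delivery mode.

1. Does subsampling guarantee that the infants are comparable?

It does not. The index profile as a whole still varies with the original read imbalance between fractions, for reasons not yet known.

2. How can the team take that into account?

They should compute log2(IgA+ reads / IgA− reads) from raw counts, test it and batch by PERMANOVA, and make both covariates when estimating delivery effects.

3. Which estimates belong in the paper?

Adjusting for imbalance could erase genuine coating differences and has no proven accuracy advantage. The team should publish estimates both including and excluding that covariate.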